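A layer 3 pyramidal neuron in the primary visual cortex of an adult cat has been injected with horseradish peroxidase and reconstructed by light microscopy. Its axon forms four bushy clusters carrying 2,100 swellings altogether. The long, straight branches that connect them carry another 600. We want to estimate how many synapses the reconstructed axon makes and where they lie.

A visible swelling is either a synaptic bouton or a nonsynaptic bulge, typically containing mitochondria but no vesicles. Light microscopy counts both. If a fraction p of N swellings each make one synapse, then S = N × p.

Equating swellings with synapses assumes p = 1 throughout. That nearly holds in clusters, but on connecting branches p is about 0.55. Each compartment therefore needs its own term:

S ≈ 1 × N(cluster) + 0.55 × N(connecting).

Here, S ≈ 2,100 + 330 = 2,430. The connecting fraction is only loosely established, and serial electron microscopy of your own swellings can check it.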